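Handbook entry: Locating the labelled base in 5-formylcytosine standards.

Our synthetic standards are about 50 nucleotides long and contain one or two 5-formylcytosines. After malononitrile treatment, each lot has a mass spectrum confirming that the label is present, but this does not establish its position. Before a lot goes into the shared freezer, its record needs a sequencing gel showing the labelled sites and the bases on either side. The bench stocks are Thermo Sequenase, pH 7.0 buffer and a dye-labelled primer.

1. Make the reactions 37.5 µM in dATP, 150 µM in dGTP and 75 µM each in dCTP and dTTP. This balance matters most. The enzyme accepts A or G opposite the adduct but pauses after A, so supplementing dATP because the adduct "reads as T" worsens truncation.
2. Prepare six 10 µL tubes, each with 4 pmol standard, 3 pmol primer and 2 U polymerase. Leave one without terminator to reveal pauses.
3. Give four tubes one terminator apiece: 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP. These read the flanks but can miscall the adduct as C.
4. Give the last 112.5 µM 3,7-dideaza-ddATP, which is protonated at pH 7.0 and pairs with the adduct. Reduce it if template T positions produce bands.
5. Hold at 60 °C for two hours, since insertion is slow.
6. Accept a site only if its dideaza band clearly exceeds the terminator-free background.

These conditions have limited, qualitative support. Recheck stalled against full-length product whenever the enzyme, pH or template length changes.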